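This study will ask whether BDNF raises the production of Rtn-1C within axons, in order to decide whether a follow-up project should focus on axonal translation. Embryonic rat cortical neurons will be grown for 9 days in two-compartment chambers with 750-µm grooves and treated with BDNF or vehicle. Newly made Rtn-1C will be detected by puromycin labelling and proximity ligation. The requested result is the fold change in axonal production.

The usual analysis labels the whole culture and divides treated by untreated axonal counts, but that ratio cannot locate the response. In this system, a 15-minute somatic pulse alone yields axonal Rtn-1C puncta. How much this inflates whole-culture counts is unsettled, so no fixed correction will be applied.

We will instead give 1.8 µM puromycin exclusively to axons for 15 minutes and fix at once. Both treatment arms will include chambers whose axons receive 40 nM emetine for 90 minutes beforehand, and sister chambers pulsed only on the somatic side. Imaging both compartments will measure crossover in each direction. Axonal siRNA, applied for 24 hours, will check specificity.

For each preparation, we will calculate the following from axon-only pulses, in puncta per length of axon:

Fold change = (BDNF − BDNF with emetine) / (vehicle − vehicle with emetine).

The ratio will be used only when both arms clearly exceed background and their cell bodies remain virtually unlabelled. A reproducible increase under those conditions will send the follow-up project towards axonal translation.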